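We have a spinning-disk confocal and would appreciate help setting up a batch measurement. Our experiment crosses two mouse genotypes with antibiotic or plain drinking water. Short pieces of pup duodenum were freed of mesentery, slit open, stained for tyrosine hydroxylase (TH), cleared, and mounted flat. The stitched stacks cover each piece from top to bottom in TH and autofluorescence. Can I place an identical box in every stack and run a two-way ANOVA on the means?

An identical box won't guarantee identical anatomy. During handling, the muscle coat may separate and take the myenteric plexus along. What remains looks convincing at the bench and nearly normal on screen, whichever microscope you use, yet it lacks a major source of TH.

Start by hiding group identities and making a 3D surface reconstruction of each piece in both channels. Tilt it to survey the whole outer face for terraces or windows of exposed submucosa, and verify these in optical sections. Limit your region to wall that has its myenteric and submucosal plexuses in full. A piece with no such wall is unusable, although low TH alone is no reason for rejection.

Removing the mesentery can leave very bright nerve bundles against the wall. Keep TH on screen, follow them inward, and cut them out. Leave out mucosa and luminal material as well. Your ANOVA input is the remaining region's summed raw TH divided by its volume.

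How much this matters is uncertain, so repeat the analysis untrimmed and with slightly shifted borders. Also check whether one group lost more tissue.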